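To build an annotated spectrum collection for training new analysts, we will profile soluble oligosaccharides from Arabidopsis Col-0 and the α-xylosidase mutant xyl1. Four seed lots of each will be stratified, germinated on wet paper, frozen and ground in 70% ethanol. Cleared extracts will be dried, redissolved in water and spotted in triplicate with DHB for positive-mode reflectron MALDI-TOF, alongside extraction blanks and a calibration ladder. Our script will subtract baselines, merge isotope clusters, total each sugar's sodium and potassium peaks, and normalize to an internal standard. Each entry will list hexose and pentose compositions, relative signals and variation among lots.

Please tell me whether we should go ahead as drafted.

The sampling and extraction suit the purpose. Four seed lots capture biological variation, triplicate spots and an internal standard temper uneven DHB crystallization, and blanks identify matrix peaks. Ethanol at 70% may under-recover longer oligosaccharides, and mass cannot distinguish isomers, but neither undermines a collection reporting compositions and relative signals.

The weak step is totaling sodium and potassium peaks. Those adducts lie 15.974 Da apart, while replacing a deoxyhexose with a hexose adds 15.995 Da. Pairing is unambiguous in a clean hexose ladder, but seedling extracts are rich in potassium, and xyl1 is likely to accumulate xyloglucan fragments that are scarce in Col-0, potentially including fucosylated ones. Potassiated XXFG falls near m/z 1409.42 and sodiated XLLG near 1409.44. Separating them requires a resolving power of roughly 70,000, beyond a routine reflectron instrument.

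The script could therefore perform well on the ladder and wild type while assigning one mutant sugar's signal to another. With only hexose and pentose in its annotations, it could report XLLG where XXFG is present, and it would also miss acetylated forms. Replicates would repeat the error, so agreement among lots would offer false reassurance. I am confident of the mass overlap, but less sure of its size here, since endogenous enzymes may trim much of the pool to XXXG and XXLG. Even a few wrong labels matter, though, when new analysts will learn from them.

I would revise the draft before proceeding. The remedy depends on whether fucose is the only source of a one-oxygen difference. It need not be, because any sugar that gains oxygen lands almost on its own potassium adduct. Even the peak at m/z 1101, beside sodiated XXXG at 1085, therefore has two readings.

Mass arithmetic cannot say whether that happens here. It has been found experimentally in germinating xyl1 seeds that oxidized xyloglucan fragments can accumulate and may be a major form. The evidence is narrow and the cause unknown, but summing could hide them and overstate the unmodified sugars.

Have the script report peaks 16 Da apart separately, labeling the heavier one as ambiguous and allowing oxidized, deoxyhexose and acetyl compositions. Then examine representative extracts of both genotypes by high-resolution negative-mode LC-MS/MS, which avoids the metal ambiguity. Unmodified XXXG appears at 1061.34 and its oxidized partner at 1077.34, whose fragments can locate the extra oxygen. Give trainees firm labels only where that check supports them.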